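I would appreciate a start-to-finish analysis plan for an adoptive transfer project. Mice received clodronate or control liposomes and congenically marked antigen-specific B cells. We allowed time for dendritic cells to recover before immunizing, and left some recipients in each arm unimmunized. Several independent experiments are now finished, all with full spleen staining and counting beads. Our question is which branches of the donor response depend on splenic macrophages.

Every subset count is the product of two quantities: the size of the B cell pool and the subset's frequency within it. Clodronate can sharply reduce the first, even twelve days after dosing, so dendritic cell recovery does not protect your comparison. If responders track a pool that falls threefold, untouched subsets appear threefold impaired. The essential move is to measure each subset against its own spleen's B cells.

1. Use the beads to obtain total lymphocytes and B cells per spleen, including CD138-positive cells with reduced CD19 among the B cells. Plot these by treatment as a result in their own right.

2. Where treatment has reduced the pool, calculate 100 × subset events ÷ total B cell events for donor plasmablasts, germinal centre cells and memory cells in each mouse. This is your primary comparison. Substitute host B cells if donors make up a substantial share.

3. Test whether donors track the pool in unimmunized mice, especially if transfer came after depletion. Similar frequencies between arms justify step 2. Similar donor counts despite host loss call for absolute counts, because dividing would overstate the treated response. When both differ, divide each responding count by its arm's mean unimmunized donor count.

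4. Work out each subset's percentage of all donor cells. Uniform loss preserves this composition, whereas a selective defect shifts it.

5. Analyse the logarithms of the normalized values, blocking by experiment. Show one point per mouse beside the B cell totals and donor composition.

A decline in both steps 2 and 4 supports a selective effect. Serum antibody can corroborate plasmablast loss, although it also reflects pool size.

This advice rests on little evidence, the cause of the shrinkage is unsettled, and findings differ among laboratories. Steps 1 and 3 tell you whether it applies. Counts remain suitable if cellularity is unchanged or your interest is total output.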